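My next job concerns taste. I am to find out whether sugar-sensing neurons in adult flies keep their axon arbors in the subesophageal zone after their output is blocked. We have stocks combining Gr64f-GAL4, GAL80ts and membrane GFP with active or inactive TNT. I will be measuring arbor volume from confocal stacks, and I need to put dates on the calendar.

I should use as little toxin as will work. TNT can injure olfactory axons, especially young ones at high expression, and taste axons might suffer too. After a long stay at 30°C, I could mistake injury for remodeling, and inactive TNT would not distinguish them. I will age cold-reared adults for eight days at 17°C, then try four days at 27.5°C. Those numbers are borrowed from one olfactory class, so I will check blind for beading, breaks and loss, confirm that transmission stops, and keep the mildest effective schedule.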